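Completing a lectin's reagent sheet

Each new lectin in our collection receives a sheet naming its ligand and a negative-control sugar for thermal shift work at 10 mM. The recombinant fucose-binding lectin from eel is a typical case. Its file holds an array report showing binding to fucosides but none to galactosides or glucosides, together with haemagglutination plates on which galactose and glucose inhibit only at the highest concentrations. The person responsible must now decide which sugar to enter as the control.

1. Treat both candidates as untested in solution. Arrays miss pockets that bury the anomeric hydroxyl, and inhibition misses sites away from the reporter. A sugar negative in both can bind as tightly as fucose.
2. Measure free fucose and every candidate by isothermal titration calorimetry. This is the essential step, because it needs no tether or reporter. Start with 50 µM protein and twenty 2 µL injections of 20–50 mM sugar, adjusting to finish severalfold above Kd.
3. Match buffers and subtract sugar-into-buffer runs, because dilution also produces heat.
4. When n[protein]/Kd falls below about 1, fit with several fixed values of the stoichiometry n and check that Kd barely moves. Such curves define n poorly.
5. Repeat flat titrations at another temperature, because binding can be nearly heatless at one.
6. Choose a control with negligible occupancy, [sugar]/(Kd + [sugar]). At 10 mM, a Kd near 1 mM fills about nine sites in ten, and subtracting that control would probably hide real stabilisation.
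7. Mark untitrated sugars "free-sugar affinity undetermined", so that later users do not assume they are inert.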